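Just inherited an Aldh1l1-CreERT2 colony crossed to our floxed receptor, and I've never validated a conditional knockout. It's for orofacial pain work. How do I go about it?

Show that the receptor is lost in astrocytes, then check where else it's lost. This driver can hit satellite glia and Schwann cells, either of which could alter pain.

- Regenotype, including for the deleted allele to catch germline recombination.
- Give tamoxifen at 75 mg/kg intraperitoneally for five days, then wait three to four weeks.
- Compare with tamoxifen-treated floxed littermates and oil-treated Cre carriers, using about four each. Add induced Cre-only mice for behavior.
- Run deletion PCR on brainstem, trigeminal ganglion, infraorbital nerve and liver.
- Quantify loss in spinal trigeminal nucleus with a validated antibody or floxed-exon BaseScope, plus SOX9.
- Co-stain the receptor and S100 in the tissue you'll test. If Schwann cells make it, expect weaker staining in tongue nerves. Other nerves are less certain.

An Ai14 cross helps map recombination, but doesn't prove deletion. If peripheral glia recombine, confirm key results with brainstem AAV-GfaABC1D-Cre.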